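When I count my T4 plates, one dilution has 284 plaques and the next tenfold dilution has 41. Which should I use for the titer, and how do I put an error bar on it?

Use both, pooling the counts so that every plaque carries equal weight.

1. Assuming equal plated volumes, divide the 325 total plaques by 1.1 to get 295 at the less dilute step.
2. Divide by the volume and that dilution. For 0.1 mL of a 1e-7 dilution, that gives 3.0e10 PFU/mL.
3. The relative Poisson error is one over the square root of 325, or 5.5%, so the 95% interval is about ±11%.

That covers counting error only. Your 41 is a little high relative to 284, which could reflect chance, pipetting or merged plaques on the crowded plate. For a figure, titer three independent dilution series and report their mean and standard deviation, which captures pipetting variation too.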